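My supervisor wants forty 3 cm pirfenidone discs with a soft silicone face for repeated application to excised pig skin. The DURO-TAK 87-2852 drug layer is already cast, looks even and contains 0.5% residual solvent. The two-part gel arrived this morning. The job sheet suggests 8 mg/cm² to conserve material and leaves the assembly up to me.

I should let the gel set on the drug layer itself. If I cured it elsewhere and transferred it, it could stay on the pig skin when I lifted a disc.

The matrix is dry enough, being below 1% solvent, but the suggested coat risks curing poorly and detaching. Even 10 mg/cm² is borderline, so I'll use 18. I'll draw down the degassed 1:1 mixture promptly and give it 10 minutes at 100 °C. Before punching all forty, I'll stick down an offcut and check that it lifts away whole.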